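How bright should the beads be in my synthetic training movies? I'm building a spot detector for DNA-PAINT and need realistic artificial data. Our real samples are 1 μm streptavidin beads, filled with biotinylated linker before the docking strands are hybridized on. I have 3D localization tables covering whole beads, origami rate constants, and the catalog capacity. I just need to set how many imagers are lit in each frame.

That depends on accessible sites, which may number hundreds per bead, about a thousandth of catalog capacity. Using the catalog could turn sparse blinking into continuous glow. This gap is documented for just one product, so calibrate against your tables. Collapse consecutive detections into single binding events and count them per whole bead. Run a kinetic simulation at your experimental concentration and duration, varying site number until the event count matches. Generate your training movies from the resulting distribution. Keep the same assumed on-rate, because the fitted numbers depend on it.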